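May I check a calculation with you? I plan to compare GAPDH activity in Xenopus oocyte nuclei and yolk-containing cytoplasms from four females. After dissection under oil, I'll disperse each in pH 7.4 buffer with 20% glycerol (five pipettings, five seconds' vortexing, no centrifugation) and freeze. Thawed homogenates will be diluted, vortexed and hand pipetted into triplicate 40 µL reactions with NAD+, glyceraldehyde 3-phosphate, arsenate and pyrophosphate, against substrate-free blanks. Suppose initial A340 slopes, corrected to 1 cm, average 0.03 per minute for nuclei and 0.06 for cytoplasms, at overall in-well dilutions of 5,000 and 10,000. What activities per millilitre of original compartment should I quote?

Taking the slopes as blank-subtracted NADH formation, I'd divide by 6.22 per mM per cm. For nuclei, 0.03 gives 0.0048 µmol per minute per mL in the well, and multiplying by 5,000 gives about 24. For cytoplasms, 0.06 gives 0.0096, and multiplying by 10,000 gives about 96. The 40 µL volume doesn't enter, because you've already accounted for path length and overall dilution.

What gives me pause is the yolk, since you haven't spun it out and platelets scatter light and settle. Could that imitate a rate? At 10,000-fold dilution, though, each well holds only 4 nL of cytoplasm, so turbidity should be slight. Steady scatter wouldn't change the slope, and any drift from settling also occurs in the substrate-free blanks. Vortexing before pipetting should keep the aliquots representative, too.

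So the calculation stands. Quote about 24 U/mL for nuclei and 96 U/mL for whole cytoplasm, yolk included, where one unit is 1 µmol NADH per minute at your assay temperature. That's a fourfold difference, and your error bars should come from the four females.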